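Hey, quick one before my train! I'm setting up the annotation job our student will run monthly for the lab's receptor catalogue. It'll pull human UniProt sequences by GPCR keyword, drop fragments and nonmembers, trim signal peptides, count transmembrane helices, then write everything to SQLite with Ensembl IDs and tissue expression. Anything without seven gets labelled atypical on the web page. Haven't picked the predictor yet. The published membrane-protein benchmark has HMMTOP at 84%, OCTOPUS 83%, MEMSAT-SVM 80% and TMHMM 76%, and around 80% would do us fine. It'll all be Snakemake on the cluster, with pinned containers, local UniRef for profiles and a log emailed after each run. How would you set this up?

Humans have roughly 800 GPCRs, so computing time is unlikely to limit a monthly cluster job, even with UniRef profiles. Dropping fragments and trimming signal peptides remove two common causes of miscounting, and pinned containers keep the software stable.

The harder question is whether the benchmark scores apply to these proteins. A general membrane-protein set can include many targets with only one or two clear helices, whereas a GPCR needs all seven counted correctly. As a rough illustration, 95% success per helix gives 90% for two helices but only 70% for seven. GPCRs also share awkward features, including a relatively polar seventh helix that predictors can miss. Since about half the catalogue would be related olfactory receptors, one systematic weakness could affect hundreds of entries. The eight-point spread between the predictors could therefore reverse, and none is assured of reaching 80%, although reports are mixed on whether such reversals and shortfalls occur with GPCRs.

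Even meeting that target would leave a problem with the label. At 80% accuracy, roughly 160 receptors would be miscounted, while full-length GPCRs that truly lack the seven-helix architecture probably number a handful at most. That error rate may be acceptable for a column of predictions, but nearly every receptor called atypical would be an ordinary one. Monthly reruns would repeat those errors without anything appearing in the log.

The Snakemake design can stay, with two changes. First, choose the predictor by running all four once on about a hundred trimmed human GPCRs with structure-supported or curated topologies, with olfactory receptors represented proportionally, and take the one that most often finds the correct seven helices. Second, replace "atypical" with "seven helices not confirmed by prediction". Which tool will win is uncertain, but the original label is very likely to mislead.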